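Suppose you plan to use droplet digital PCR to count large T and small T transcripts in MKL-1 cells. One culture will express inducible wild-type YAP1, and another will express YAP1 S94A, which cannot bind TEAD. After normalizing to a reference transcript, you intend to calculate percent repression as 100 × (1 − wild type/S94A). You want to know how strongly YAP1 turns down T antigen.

**1. Will accurate counts make this formula accurate?**

They will not, because its denominator moves. S94A raises both transcripts in MKL-1, while wild type brings them down to about half. The formula treats that whole gap as repression, whichever instrument supplies the counts.

**2. What should you run and calculate instead?**

Include GFP in the same vector. Induce all three lines with 2 μg/mL doxycycline for 3 days, in biological replicates, with uninduced partners. Calculate repression from the induced samples as 100 × (1 − wild type/GFP). Calculate S94A/GFP separately to see whether repression is lost without TEAD binding.

**3. Is GFP guaranteed to solve the problem?**

No. It takes the mutant's rise out of the estimate, but its own neutrality needs checking. If inducing GFP changes T antigen, suspect a nonspecific response to doxycycline or overexpression. If the lines start unequal, compare their log2(induced/uninduced) values after subtracting GFP's. Make those checks, and report repression relative to GFP.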